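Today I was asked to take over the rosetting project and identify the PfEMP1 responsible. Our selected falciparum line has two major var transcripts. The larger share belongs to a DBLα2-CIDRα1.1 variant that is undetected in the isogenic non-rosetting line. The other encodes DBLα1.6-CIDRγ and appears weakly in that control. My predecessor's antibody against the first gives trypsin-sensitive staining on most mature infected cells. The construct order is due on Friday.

What would I see if the first variant were merely riding on the same cells as the adhesin? I would see exactly this staining and exclusivity. The second stays in, despite its trace in the control. Its head structure favors rosetting, while the first suggests EPCR binding, though annotation can only rank them.

Friday's order will therefore include both NTS-DBLα regions and both CIDRs as separate proteins. I'll assay binding to uninfected erythrocytes by flow after an hour on ice at 100 µg/ml, with rosetting and non-rosetting control domains. Immunizations will run together. Each anti-NTS-DBLα IgG, plus an irrelevant one, will go onto rosettes at 0.1–100 µg/ml for an hour at 37°C, and I'll stain both lines with everything.

I need staining, binding and disruption to converge. I'll suspect a passenger only if both functional tests fail. Dual display rests on very few cultured lines, so I'll check overlap with CIDR antibodies, cross-adsorption and two colors before claiming it.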